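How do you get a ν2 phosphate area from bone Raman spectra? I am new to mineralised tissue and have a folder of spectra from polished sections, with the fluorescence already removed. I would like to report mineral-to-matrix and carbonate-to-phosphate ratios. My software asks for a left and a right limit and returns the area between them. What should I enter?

Best answer: Your laser samples apatite and organic matrix together, so their signals add. Phosphate peaks around 428 and 450 cm⁻¹, while the matrix supplies an overlapping shoulder at about 380–410 cm⁻¹. No pair of limits separates them cleanly. Wide limits push mineral-to-matrix up and carbonate-to-phosphate down, and a baseline starting on the shoulder cuts away mineral signal.

Use the peak-fitting tool instead. If there is leftover background, remove a straight line through 370–378 and 495–505 cm⁻¹. Fit your average spectrum over 375–500 cm⁻¹ using one organic Gaussian bounded at 388–397 cm⁻¹ and four phosphate Gaussians initialised at 420, 430, 450 and 460 cm⁻¹. Forbid negative heights, and cap the phosphate widths so they leave the shoulder alone. Then run the folder with positions and widths close to those values.

Report the total of the four phosphate areas, leaving out the organic one, and make sure no residual bump survives near 393 cm⁻¹. If your spectra are too noisy for stable fits, integrate 410–460 cm⁻¹ above that same line and state that some matrix signal remains.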